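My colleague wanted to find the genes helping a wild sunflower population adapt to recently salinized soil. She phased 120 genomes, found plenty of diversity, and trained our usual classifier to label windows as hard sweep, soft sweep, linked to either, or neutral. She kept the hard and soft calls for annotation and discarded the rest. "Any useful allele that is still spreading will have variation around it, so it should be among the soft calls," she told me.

I would reopen the discarded windows. Every sweep in her training set had fixed, and such a model rarely calls a partial hard sweep soft. It usually calls it linked, even with the selected site exactly in the middle, probably because a frequent haplotype on a varied background resembles the shoulder of a finished sweep.

She should retrain with nine classes, adding partial hard, partial soft and their two linked classes, with roughly 2,000 simulations each under the sunflowers' demography. Partial sweeps should stop at frequencies between 0.20 and 0.99. Direct targets belong in the middle of 11 subwindows, and linked examples in any other, chosen randomly. After matching her missing sites and ancestral-allele errors, she should supplement her statistics with iHS and SAFE summaries, normalize each across subwindows, and fit a convolutional network.

I expect her to regain most partial hard sweeps with little loss elsewhere. Because other groups' findings vary, she should first run both models on fresh simulations of all nine classes and tabulate where each class lands.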